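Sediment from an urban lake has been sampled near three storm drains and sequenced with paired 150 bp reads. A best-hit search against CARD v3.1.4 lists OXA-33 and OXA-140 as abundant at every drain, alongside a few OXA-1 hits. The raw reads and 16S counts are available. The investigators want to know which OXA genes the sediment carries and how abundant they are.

**1. Aligning the listed references against their whole family is the essential first step. What does it reveal?**

It shows that OXA-33 and OXA-140 are shorter than OXA-4 but identical to it throughout their lengths. Merge them under that full-length candidate, and keep any other allele that also contains them under consideration. Copying the table would turn one gene into several, while choosing OXA-1 for its fame would disregard the alignment.

**2. What would justify naming the allele with confidence?**

A complete gene that distinguishes it would do so. Even a perfectly matching read cannot separate alleles unless it spans a position where they differ. Assemble each sample, predict genes, and compare them with full-length references, inspecting coverage and runners-up. Then map the reads back and examine the distinguishing nucleotides, because assembly can conceal a real minority allele.

**3. If OXA-4 alone is supported, how should it be quantified?**

Count each read once against the complete 831 bp gene. Divide that count by 831, then divide by the ratio of 16S reads to 16S length. Report this as copies of OXA-4 (OXA-1 family) per 16S gene, listing the labels you combined.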